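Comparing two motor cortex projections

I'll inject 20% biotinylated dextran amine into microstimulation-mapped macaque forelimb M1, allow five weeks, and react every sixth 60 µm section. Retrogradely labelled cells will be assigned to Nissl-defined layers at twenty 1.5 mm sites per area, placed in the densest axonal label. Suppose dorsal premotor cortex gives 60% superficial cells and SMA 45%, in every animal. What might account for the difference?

I'll first size the gap. The superficial-to-deep ratio is 1.5 in premotor cortex and about 0.8 in SMA, so an artefact would need a nearly twofold layer bias specific to one area.

Could transport time do it? The paths are roughly one to three centimetres, and even a few millimetres a day covers that well within five weeks, while the dextran persists. Retrograde filling with this tracer is incomplete, but both areas draw on the same injections, and inefficiency alone lowers counts without changing proportions.

I also wonder whether dense axonal staining could saturate the image and hide cells. To turn 60% into 45%, I would have to miss about 45% of SMA's superficial cells while losing no deep ones. Filled somata are roughly 10 to 25 µm across, against about 1 µm for axons, so that would take nearly opaque neuropil, which I would notice.

Then there is sampling. Sections 360 µm apart cross a millimetre-scale patch several times, and each includes all the layers. Choosing the densest axonal label favours reciprocally connected patches, but I apply that rule to both areas, so it mainly limits where the conclusion holds.

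I would read this as a real difference in laminar origin within those patches. Dorsal premotor input to the injected M1 territory comes more from layers II and III, while SMA draws relatively more on V and VI. That is compatible with a more feedforward-like premotor projection and a more feedback-like SMA one, although both are mixed, and these proportions in agranular cortex don't establish a hierarchy.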